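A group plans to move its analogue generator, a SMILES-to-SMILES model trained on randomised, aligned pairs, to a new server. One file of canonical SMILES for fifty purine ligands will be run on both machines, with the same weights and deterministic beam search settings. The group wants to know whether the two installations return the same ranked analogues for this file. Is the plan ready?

Sampling noise is the obvious concern, but deterministic beam search makes no random draws.

A subtler matter is that the inputs are ordered without reference to their shared core. Models trained on pairs with matching openings probably preserve what they read first and alter the remainder. Canonical strings that begin in a substituent can thus expose the core to editing, which is why a search for scaffolds within a series should put the core first.

That loss of purine cores may well occur here. To mislead this comparison, however, atom order would have to differ between the machines, and both read the same file. An analogue with a ruined core tests their agreement just as well as a promising one.

The plan is ready. Run the canonical file on each server and compare the ranked lists entry by entry.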